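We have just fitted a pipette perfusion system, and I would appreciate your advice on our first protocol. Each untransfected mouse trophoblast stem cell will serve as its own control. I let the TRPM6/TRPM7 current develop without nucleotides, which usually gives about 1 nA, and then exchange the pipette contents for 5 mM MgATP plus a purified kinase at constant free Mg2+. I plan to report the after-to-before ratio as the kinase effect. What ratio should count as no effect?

Expect roughly 0.3 once exchange is complete, because MgATP alone should take 1 nA down to about 300 pA. A baseline of 1 would require the insensitivity reported with overexpression, yet endogenous TRPM6 just moves the IC50 from about 1.5 to 3.2 mM. The surviving fraction is 1 / (1 + (c/3.2)^1.8), where c is MgATP in mM. Put 2 mM in both solutions, retaining around 70%, so that only the kinase changes. Verify that fitted estimate with kinase-free exchanges from 0 to 2 mM, and confirm that the enzyme works at that concentration.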